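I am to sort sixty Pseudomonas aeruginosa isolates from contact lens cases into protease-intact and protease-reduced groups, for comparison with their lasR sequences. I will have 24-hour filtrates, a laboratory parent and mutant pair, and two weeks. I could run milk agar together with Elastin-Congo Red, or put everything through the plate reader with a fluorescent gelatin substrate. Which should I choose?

Many proteases cut gelatin, and the fluorescence looks the same whichever does it. If an event can happen by two mechanisms, disabling one needn't change how often I see it. I remember that with ABC transporters, pumps that normally reopen after splitting ATP: a mutant that cannot split it may open just as quickly by undoing its closure.

My disabled mechanism would be LasR-regulated secretion, and the alternative would be any gelatin-cutting enzyme made without LasR. I could end up filing deficient isolates as intact, and concluding that genotype hardly matters.

For gelatin this is only a suspicion. But hide powder, another general substrate derived from collagen, does miss some clinical lasR mutants even when it resolves the laboratory pair. Whether other proteases cause that is untested, but either way my controls wouldn't protect me.

I'll make the call on casein and elastin. After matching filtrates for harvest density, I'll put 30 µL on disks on milk agar for 16 hours at 37°C, and incubate 100 µL with 10 mg of Elastin-Congo Red in buffer. I'll borrow clinical parent and mutant pairs to check the separation, score isolates as reduced when both activities are low, and repeat any splits.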